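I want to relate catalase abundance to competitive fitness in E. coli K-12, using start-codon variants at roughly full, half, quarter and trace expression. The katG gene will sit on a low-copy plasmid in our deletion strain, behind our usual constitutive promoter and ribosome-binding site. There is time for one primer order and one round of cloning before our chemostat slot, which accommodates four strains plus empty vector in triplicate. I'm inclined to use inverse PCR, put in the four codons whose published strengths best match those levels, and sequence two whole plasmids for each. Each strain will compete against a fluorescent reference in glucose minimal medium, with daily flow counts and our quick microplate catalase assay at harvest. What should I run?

The weak point is choosing the four codons before measuring anything. Their nominal strengths belong to a particular reporter, ribosome-binding site and transcript, and carry over only if initiation works similarly on mine. My spacing and the folding of the early katG sequence will differ, and active KatG also needs haem and assembly. ATG will probably be strongest, but GTG and TTG could land together near the top, with the rest near zero. I can't predict the spacing well, and with the assay only at harvest I could spend the whole slot before discovering that I had tested just two levels.

PCR errors worry me less, since whole-plasmid sequencing will catch them. The empty vector accounts for backbone burden, and any cost of fluorescence is common to all the competitions. Fitness may barely vary, because AhpCF clears most low-level peroxide and the reference can detoxify the shared medium. That would still be an answer for these conditions, provided my strains really span the range.

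Having only one cloning round doesn't limit me to four constructs, since that limit comes from the chemostat. Each extra codon costs one primer and a parallel reaction, and I already have a quick assay for choosing among them. Chromosomal KatE, if intact, could obscure the weak variants in overnight cultures, but should contribute much less during exponential growth.

I'll order primers for eight starts, ATG, GTG, TTG, CTG, ATT, ATC, ATA and ACG, with a common reverse primer, and build them in parallel. Before the slot, I'll assay two clones of each in the deletion strain, growing exponentially in glucose minimal medium alongside empty vector. The four that best cover full to trace activity will be sequenced and go into the competitions as planned, and I'll plot fitness against measured activity, even if the levels miss a neat half and quarter.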